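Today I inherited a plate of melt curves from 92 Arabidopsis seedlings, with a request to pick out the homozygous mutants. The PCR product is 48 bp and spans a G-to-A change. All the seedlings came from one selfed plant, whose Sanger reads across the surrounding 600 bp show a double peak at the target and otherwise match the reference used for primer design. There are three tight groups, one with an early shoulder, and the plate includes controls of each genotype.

I'll match each group to its control on the normalised and derivative plots, then list the seedlings that follow the AA curve.

Heterozygotes can be mistaken for homozygotes when one chromosome mismatches a primer, even at the 5' end, and amplifies late. That requires a difference within a primer site. Here, the parent's reads show that both chromosomes match both primers, and selfing brings in no others. The single heterozygote shape agrees with that. I have no reason to sequence further or redesign, so the AA seedlings can be potted on today.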